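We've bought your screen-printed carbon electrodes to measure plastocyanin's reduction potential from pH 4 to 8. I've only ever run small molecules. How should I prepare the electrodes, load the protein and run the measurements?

I'd trap a small drop on the electrode and use a promoter, since acidic plant plastocyanins respond poorly on bare carbon. Rinse with water, without polishing, and cycle in buffer until the background settles.

Cover all three electrodes with 50 µL of 100 µM protein in 20 mM mixed acetate, MES and HEPES, with 50 mM KCl and 1 to 2 mM neomycin. Scan from −0.1 to +0.5 V at 10 to 20 mV/s, after a blank, and average the peak potentials. If peaks are absent, try a polylysine coating.

Expect roughly +370 mV versus SHE at pH 7, rising in acid. Use fresh drops for each pH, working quickly at 4. Measure 6 to 8 first, then step down on fresh electrodes, since acid can permanently inactivate a protein on carbon even when it survives in solution. If peaks collapse, take no midpoint from them, and check recovery at 7. Keep chloride constant and check the printed reference against a conventional Ag/AgCl, because drift can mimic pH dependence.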